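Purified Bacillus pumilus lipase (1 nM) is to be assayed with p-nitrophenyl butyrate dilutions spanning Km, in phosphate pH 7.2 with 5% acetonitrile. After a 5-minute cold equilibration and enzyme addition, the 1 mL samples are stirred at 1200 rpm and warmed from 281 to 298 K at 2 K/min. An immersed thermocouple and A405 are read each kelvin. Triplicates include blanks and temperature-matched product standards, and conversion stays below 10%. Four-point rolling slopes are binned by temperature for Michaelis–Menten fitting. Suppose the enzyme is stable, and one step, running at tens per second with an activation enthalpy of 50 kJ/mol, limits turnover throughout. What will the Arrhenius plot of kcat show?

Because temperature never stops rising, the enzyme must keep up with the ramp. It does so easily: turnover takes tens of milliseconds, whereas each kelvin takes 30 seconds and raises the rate by only about 7%. Vigorous stirring and the immersed thermocouple ensure that the recorded temperature is the sample's own. Each rolling slope spans 3 K, which adds negligible bias when assigned to its midpoint.

The plot of ln kcat against 1/T will therefore be essentially straight. The activation energy is ΔH‡ + RT, about 52 kJ/mol, giving a slope near −6,300 K. Between 281 and 298 K, kcat will rise roughly 3.6-fold, with no break or appreciable curvature.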